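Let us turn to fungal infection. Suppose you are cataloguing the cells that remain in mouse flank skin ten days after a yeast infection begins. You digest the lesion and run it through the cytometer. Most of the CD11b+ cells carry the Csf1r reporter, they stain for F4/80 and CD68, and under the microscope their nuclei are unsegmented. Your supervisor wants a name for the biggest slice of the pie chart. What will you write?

Most of you would try "macrophages" first. But inflamed mouse skin can contain Ly6G+ cells, probably unrelated to monocytes, that show all four features and build up late. Your clues fit both populations. So stain for Ly6C and Ly6G, using clone 1A8, and divide the CD11b+ singlets before naming anything. Only the Ly6G− fraction can count toward conventional monocytes/macrophages. Ideally, also examine a CX3CR1 reporter, which the lookalikes lack. We know this overlap mainly from viral infection, so let the stain tell you whether it occurs with your yeast.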